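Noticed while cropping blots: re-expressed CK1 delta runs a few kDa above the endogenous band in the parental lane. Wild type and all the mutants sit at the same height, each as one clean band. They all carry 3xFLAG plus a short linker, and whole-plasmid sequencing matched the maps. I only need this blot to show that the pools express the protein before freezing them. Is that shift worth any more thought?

No, that shift is what you'd expect. A 3xFLAG tag adds about 3 kDa, the linker adds a little more, and the tag is acidic enough that it often runs slightly larger than its calculated mass. One clean band at the same height for every construct, backed by matching plasmid sequences, is good evidence that the pools make the full-length protein.

Go ahead and freeze them. Keep the parental lane and a size marker in the crop, save the uncropped image, and note in the legend that the tagged CK1 delta runs above the endogenous protein because of the 3xFLAG and linker.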